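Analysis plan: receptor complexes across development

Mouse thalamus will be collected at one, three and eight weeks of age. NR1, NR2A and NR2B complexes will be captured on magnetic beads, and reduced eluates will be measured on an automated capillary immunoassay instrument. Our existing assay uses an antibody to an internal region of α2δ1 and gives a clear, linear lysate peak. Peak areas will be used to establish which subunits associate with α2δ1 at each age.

Every eluate will also be assayed in separate capillaries for N-terminal α2 and for δ1, with matched lysate and IgG controls. Capillary detection still depends on epitope recognition, so an internal antibody that performs well in lysate could miss one partner's pool and create false selectivity. Association will require both added peaks to exceed IgG reproducibly. Negative calls will require good bait recovery and no signal from any probe. Because this effect has little documentation and its link to glycosylation is unproven, we will also compare internal to N-terminal peak ratios across baits.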